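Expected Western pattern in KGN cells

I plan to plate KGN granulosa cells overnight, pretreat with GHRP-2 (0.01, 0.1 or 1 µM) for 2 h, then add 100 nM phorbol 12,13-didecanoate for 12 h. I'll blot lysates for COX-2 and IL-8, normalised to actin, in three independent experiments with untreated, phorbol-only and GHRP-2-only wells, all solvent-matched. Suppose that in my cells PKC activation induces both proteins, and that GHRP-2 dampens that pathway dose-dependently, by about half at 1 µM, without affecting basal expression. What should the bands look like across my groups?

Expect faint or absent COX-2 (about 72 kDa) and IL-8 (roughly 8–11 kDa) bands in untreated and GHRP-2-only lanes, and the strongest bands with phorbol alone. With pretreatment, both should fade stepwise: little change at 0.01 µM, more at 0.1 µM, and roughly half the induced signal at 1 µM, still above baseline. Actin (42 kDa) should stay even.

This follows because GHRP-2 partly restrains induction while leaving basal expression alone. Off-target phorbol effects would alter the pattern only if they drove much of the induction, which is unlikely with a potent PKC activator at a conventional 100 nM, in cells where PKC induces both proteins.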